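A molecule's jobs often rest on the same parts, so disabling one may disable another.

Bacterial geneticists mutate a small RNA to break its pairing with one site on a messenger. Those bases may also serve a second site. If both contacts are needed, a matching change at the first site restores nothing, and true pairing is dismissed.

Yeast researchers remove GFP's lysines to spare it from degradation when it stalls on ribosomes, hoping to watch it aggregate. The altered protein is scarce, however, possibly because it misfolds, and ordinary extracts reveal no aggregates. Both designs lose something that was assumed intact.

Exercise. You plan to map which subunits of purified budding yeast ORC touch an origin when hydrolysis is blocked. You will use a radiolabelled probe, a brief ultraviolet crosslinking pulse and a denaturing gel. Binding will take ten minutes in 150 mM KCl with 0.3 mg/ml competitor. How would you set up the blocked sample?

Solution. The tempting choice, Orc4-R267A, likewise assumes that everything untargeted survives. Here the vulnerable extra is DNA binding, like the second pairing site or the reporter's abundance. Fewer bound complexes would give fainter crosslinks, which you might misread as contacts that form only after hydrolysis.

The parallels only prompt the question, and the answer is a fact about ORC. R267A gives normal footprints at low salt and competitor, but under these harsher conditions its gel shift ignores ATP, which raises wild-type binding roughly sevenfold. So no compensating change or redesign is called for: give wild-type ORC ATPγS, which preserves binding. Include wild type with ATP as the reference, and measure shifted/(shifted + free) for both, so that crosslinks are compared at similar occupancy.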